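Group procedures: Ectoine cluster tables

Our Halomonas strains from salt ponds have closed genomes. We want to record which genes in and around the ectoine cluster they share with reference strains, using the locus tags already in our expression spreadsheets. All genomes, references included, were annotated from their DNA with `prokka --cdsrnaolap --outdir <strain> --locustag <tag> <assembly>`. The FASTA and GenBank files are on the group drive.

Use the existing GenBank files. Prokka annotations can cause false absences when the program runs with its default rule of removing coding sequences that overlap predicted RNAs. Our command includes `--cdsrnaolap`, which turns that rule off, and the references were handled identically. No gene was removed on those grounds, so calling genes again is unnecessary.

1. Run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <strain.gbk>` for each genome. This retains the existing gene calls, so the output will match the expression spreadsheets.
2. Locate the ectoine region and review its KnownClusterBlast matches, because characterised clusters supply dependable names and functions.
3. Line up the genes using both protein similarity and neighbourhood. Similarity alone can confuse a cluster member with a related gene elsewhere.
4. Confirm empty cells with tblastn, as in any comparison, since a broken gene may leave a remnant that was never annotated.
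5. Enter each gene as present, disrupted or absent, with its locus tag where it has one, so that colleagues can trace the entry.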